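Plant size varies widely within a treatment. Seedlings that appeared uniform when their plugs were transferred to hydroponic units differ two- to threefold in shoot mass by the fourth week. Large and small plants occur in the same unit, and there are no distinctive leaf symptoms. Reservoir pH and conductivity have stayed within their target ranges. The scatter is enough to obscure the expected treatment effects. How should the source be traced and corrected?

My first suspect is uneven plug wetness. Plants in one unit share a solution, but small differences in plug height, packing or spray leave some waterlogged and others dry, slowing growth without distinctive symptoms. Suspended peat plugs can also stay soaked where roots cling together and wick solution across the gap.

Map plant size by position, then weigh, oven-dry and reweigh plugs from ten large and ten small plants, inspecting the roots in place first, since lifting can bundle them. Work through these causes in order:

- If small plants have unusually wet or dry plugs, use uniform plugs, level the lids and reduce splash. Leave a 2 cm air gap once roots reach the solution. If wet plugs have root bundles beneath them, separate a few, and widen the gap if those plugs dry.
- If they have few or damaged roots outside the plug, suspect uneven establishment. Transfer only when roots show at the base. Brown, soft roots call for a Pythium test.
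- If size follows edges, lamps, fans or tall neighbours, even out light and airflow, widen the spacing and rotate units weekly.
- If nothing matches, suspect seed variation. Sow twice what you need from size-graded seed and select seedlings that emerged on the same day.

Confirm the cause by comparing corrected and current arrangements within the same units, with about 15 plants each. Check spare plugs in week one, before plant size can itself affect moisture.

If scatter remains, use leaf area photographed before treatment as a covariate, and add units in blocks, since the unit is your true replicate for solution treatments.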